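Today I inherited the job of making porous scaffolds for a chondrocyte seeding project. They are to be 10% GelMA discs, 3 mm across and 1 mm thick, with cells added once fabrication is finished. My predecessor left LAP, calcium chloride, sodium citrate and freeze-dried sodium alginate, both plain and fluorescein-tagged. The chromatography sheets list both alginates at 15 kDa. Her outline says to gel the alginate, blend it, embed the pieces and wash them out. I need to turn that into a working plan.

I will use the alginate as it is and follow her outline. The time to worry is when the chains are long, as in a low-viscosity grade of around 170 kDa. Citrate strips out their calcium, but they can remain for days, probably because the GelMA network holds them back. Such stock needs three days of stirring in water at 80 °C to bring it to about 16 kDa. Ours is already 15 kDa, so I have no reason to heat it.

1. I will dissolve the alginate at 20 mg/mL and gel it in 13 mg/mL calcium chloride.
2. I will blend for 30 seconds, spin gently for five minutes and pour off the liquid. That should give irregular pieces up to about 400 µm.
3. For each gram of dry GelMA, I will stir 16 g of wet pieces into the 10% w/v solution containing LAP.
4. I will cast at 1 mm, chill for 15 minutes at 5 °C and cure for ten minutes at 365 nm and 10 mW/cm².
5. The discs will spend 48 hours at 37 °C in PBS containing 55 mM sodium citrate, followed by thorough rinsing. That long soak is acceptable because the cells come later.

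The first few discs will contain the tagged alginate so that I can image them before and after washing, especially in the middle. Clearance rests on qualitative imaging, and other labs have had mixed outcomes, so I want to see it in our GelMA. If signal lingers, I will extend the soak. A dark image will still not exclude traces.

I should warn the team that the discs will probably be over ten times softer than solid ones. Softness says little about removal, and whether the pores connect needs its own test. I can start making particles tomorrow.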